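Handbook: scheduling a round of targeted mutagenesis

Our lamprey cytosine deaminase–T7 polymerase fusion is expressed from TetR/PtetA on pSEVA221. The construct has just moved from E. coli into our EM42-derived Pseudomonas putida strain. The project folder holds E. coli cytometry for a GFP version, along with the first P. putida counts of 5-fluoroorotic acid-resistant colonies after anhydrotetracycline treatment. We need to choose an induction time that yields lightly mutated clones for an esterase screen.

First establish whether induction time controls anything. Although well regulated in E. coli, this cassette can be almost fully on without inducer in P. putida, despite its low copy number. Expect about 1-fold induction, in which case shortening the pulse will not reduce mutagenesis.

1. Test GFP in the exact cassette and backbone. Evidence for the failure covers one cassette, lineage and dose, and results elsewhere are mixed. Other Tet designs, some identically named, are inducible in this species.
2. Run cytometry in both hosts with zero and 0.5 µM anhydrotetracycline at zero, one and two hours. Include empty-vector cells, because untreated cells may already be bright.
3. Calculate (induced − empty)/(uninduced − empty) from the medians. Bright, overlapping peaks with a ratio near one mean constitutive expression. Titrate only if the peaks separate.
4. Replace or retune a constitutive regulator if you need a defined pulse. Otherwise, count mutagenesis as starting at plasmid entry, including recovery and precultures.
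5. Set the mutation load through the deaminase and uracil repair. For light mutagenesis, keep uracil-DNA glycosylase intact. Expect roughly one mutation per selected clone with the lamprey enzyme, against dozens without glycosylase. These figures apply to loss-of-function clones and are not library averages.
6. Test any second switch, such as one expressing the glycosylase inhibitor UGI, by its functional output with and without inducer. It may also be on already.
7. Calibrate with pyrF between a T7 promoter and terminator. Divide dilution-corrected counts on uracil plus 5-fluoroorotic acid by those on uracil alone. Include polymerase-only controls in each repair background, since polymerase itself can raise resistance. Use rifampicin resistance as a rough off-target check.
8. Sequence the target and beyond the terminator, because repair status changes strand preference and one terminator does not fully contain mutagenesis.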